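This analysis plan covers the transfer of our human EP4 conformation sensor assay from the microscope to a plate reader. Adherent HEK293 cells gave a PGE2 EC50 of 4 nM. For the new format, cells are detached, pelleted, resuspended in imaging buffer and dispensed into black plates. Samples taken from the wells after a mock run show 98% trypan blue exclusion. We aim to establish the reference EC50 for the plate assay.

The concentration range depends on whether the transfer breaks the cells. Prostanoid receptors can lose affinity after permeabilization or fragmentation, and a membrane assay would warrant planning for a 10- to 30-fold higher EC50. Reports of that loss vary among laboratories, so anyone adapting this plan to membranes should test it directly. Our cells still exclude trypan blue after handling, which shows that their plasma membranes are intact. We will therefore centre the series on the existing value.

1. We will test seven half-log PGE2 concentrations from about 0.13 to 130 nM, plus vehicle and a 1 µM control for the maximum, in triplicate wells.
2. We will express each response as the change from that well's baseline emission ratio and subtract the vehicle response.
3. After confirming the plateau, we will normalize and fit a four-parameter logistic curve.
4. We will repeat this on three days and report the mean pEC50 with its confidence interval.

The result will be recorded as an intact-cell value in suspension, with no correction factor.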